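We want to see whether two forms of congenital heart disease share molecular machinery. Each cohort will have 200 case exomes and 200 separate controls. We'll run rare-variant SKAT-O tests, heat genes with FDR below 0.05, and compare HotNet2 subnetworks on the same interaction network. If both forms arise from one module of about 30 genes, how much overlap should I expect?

Each candidate has to clear a fixed height before it can enter your comparison. Wherever real cases vary in strength, that leaves only the upper end visible. Immunologists meet this with Thetis cells: one subset makes so little of the standard identifying marker that requiring it hides nearly half that subset in young mice.

Your faint cells are causal genes with middling p-values, and at 400 subjects they will probably be the majority. Chance will lift different ones past significance in each cohort, and diffusion won't recover the others. Expect little overlap, which you could mistake for distinct biology. You may get no output, because the software can require 20 heated genes.

HotNet2 essentially selects connected genes from those you offer, so offer a short list that reaches past significance. In each cohort, keep network genes with q < 0.5. If that yields under 20, as it generally does, take the best 20 by p-value. Don't cut at a local FDR inflection, which is unstable, or stretch to 50 or 100, which can make over half the output spurious. Set heat to −log p for those selected and zero otherwise, and then compare.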